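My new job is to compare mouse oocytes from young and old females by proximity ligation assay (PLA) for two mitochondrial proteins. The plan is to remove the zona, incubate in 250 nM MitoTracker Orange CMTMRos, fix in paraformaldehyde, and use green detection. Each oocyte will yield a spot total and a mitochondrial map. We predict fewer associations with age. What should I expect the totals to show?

Scarce material makes it tempting to get two answers from each specimen. But then the preparation for one answer becomes part of the history of the other, and I can't assume that it is neutral. A visualizing agent may alter a later assay without visibly harming the sample.

The map requires a live mitochondrial dye, and the totals depend on PLA working normally afterwards. I know that MitoTracker Red CM-H2XRos, loaded at 500 nM, can leave fewer detectable spots. With no explanation for that, I can't extend it confidently to another dye, half the dose, and oocytes. My expectation is only that the totals might be low. If young oocytes have a higher membrane potential and accumulate more dye, they might lose more spots, concealing the decline we predict.

I'll divide each female's oocytes before staining. One group will never see MitoTracker and will provide the totals. The other will be stained, processed alongside it, and used for single-plane maps and mitochondrial volume, with immunofluorescence taking over for content if potential differs with age. I'll also compare identically acquired stacks from the two groups at each age. Only if any loss is similar across ages, and small against the age effect, will I start taking both answers from one oocyte.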